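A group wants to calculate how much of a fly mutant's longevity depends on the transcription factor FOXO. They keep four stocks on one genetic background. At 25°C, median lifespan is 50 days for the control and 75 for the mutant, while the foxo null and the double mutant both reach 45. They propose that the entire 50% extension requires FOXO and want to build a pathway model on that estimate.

Write each observed median as M = L(1−f), where L is the genotype's healthy lifespan and f is the fraction lost to infection in that stock. Symptomless Nora virus is common enough that f cannot be assumed zero. Then:

M(mutant)/M(control) = [L(mutant)/L(control)] × [1−f(mutant)]/[1−f(control)].

With equal healthy lifespans and only the control infected, the apparent gain is f/(1−f). Losing one third produces the whole 50%, leaving nothing for FOXO to mediate. Such losses are plausible, though supported only by limited correlational evidence, and healthy controls can reach 70–90 days.

Replication preserves f, and shared infection need not cancel because its cost appears to depend on genotype. Each f must therefore be removed experimentally.

1. Detect Nora in all four stocks by RT-qPCR, using flies at least three weeks old, a positive control and a host reference gene.
2. If any is positive, interrupt fecal transmission in all four. Bleach embryos (3%, three minutes) and rinse twice in distilled water (one minute each). Agents inside eggs remain.
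3. Recolonize from fresh food or cultured commensals, excluding untested feces.
4. Wait at least two generations and retest. Because infection returns, handle clean stocks separately and test every aged cohort.

Only then estimate the interaction, by ANOVA on log medians from three or more independent cohorts, correcting for multiple comparisons.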